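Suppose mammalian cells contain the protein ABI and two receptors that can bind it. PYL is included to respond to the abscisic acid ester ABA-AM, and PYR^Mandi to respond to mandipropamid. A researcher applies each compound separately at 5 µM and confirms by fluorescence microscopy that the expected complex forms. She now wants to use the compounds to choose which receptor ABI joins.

Question 1: What has her check missed?

Answer: She ignored the unintended pairs. PYR^Mandi, an engineered ABA receptor, still binds ABI weakly at 5 µM ABA-AM, even while PYL competes.

Question 2: Should she expect the reverse problem?

Answer: No. Mandipropamid gives no detectable activation of PYL.

Question 3: How should she proceed?

Answer: She should measure both complexes with each compound, then reduce ABA-AM until the leak is tolerable and PYL binding remains useful. Near 200 nM, leak should fall under 10%, although evidence from one cell line makes this only a starting point.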